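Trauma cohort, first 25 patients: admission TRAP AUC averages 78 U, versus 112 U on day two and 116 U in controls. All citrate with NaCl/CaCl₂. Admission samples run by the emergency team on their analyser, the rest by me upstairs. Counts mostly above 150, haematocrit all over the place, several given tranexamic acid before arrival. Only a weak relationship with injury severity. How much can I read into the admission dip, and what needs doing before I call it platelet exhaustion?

Not much yet. Early platelet dysfunction after trauma is well described, but your admission samples also differ in analyser, operator and probably resting time. My first suspicion is that the emergency team runs them immediately, while yours rest on the way upstairs. With calcium diluent, even healthy citrated blood can read nearly a third low on TRAP when very fresh, and your day-two values matching controls fits either explanation.

Pull the draw and run times first. Then take blood from about five healthy volunteers and test it on both analysers at 5 and 30 to 60 minutes, with each team using its own reagents. A dip at five minutes points to timing, while a gap at matched times points to reagents, technique or instrument, which you can swap in turn. Standardise on a 30 to 60 minute rest and run the next ten admissions in both places. If TRAP cannot wait, plain saline appears to avoid the early dip. That is uncertain in trauma, so compare both diluents in fresh and rested patient samples, and match diluent and delay across all groups.

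Adjust for platelet count and haematocrit, and review fluids, transfusions and antiplatelet drugs. Tranexamic acid is an unlikely cause, though it may mark sicker patients. Compare the dip with lactate or base deficit too, as shock may matter more than injury score.

If the dip survives, call it reduced TRAP-induced aggregation. Exhaustion needs evidence of prior activation and depleted reserve, such as raised resting P-selectin with a blunted stimulated response on flow cytometry, or reduced ATP release.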